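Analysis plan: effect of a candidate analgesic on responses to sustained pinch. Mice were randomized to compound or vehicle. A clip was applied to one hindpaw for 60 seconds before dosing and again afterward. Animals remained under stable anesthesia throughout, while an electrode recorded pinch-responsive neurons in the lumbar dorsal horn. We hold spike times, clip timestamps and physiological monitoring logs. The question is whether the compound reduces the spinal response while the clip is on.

The primary outcome will be the conventional one, mean evoked firing rate during the pinch.

A lower score during a paw clip can mislead when the score is licking in an awake mouse. As the response intensifies, shaking can take the place of licking, so both must be timed and scoring must continue after removal. These mice were anesthetized, and the outcome is a spike count. There is no switch between behaviors that could lower it, so the standard comparison answers the question.

1. Code the files so that the analyst does not know the treatment.
2. Apply the same quality criteria to all recordings. Retain well-isolated units with stable waveforms, recorded while temperature and breathing stayed within protocol limits. Log exclusions before revealing the groups.
3. For each application, calculate spontaneous firing over the preceding 60 seconds and firing over the 60 seconds with the clip on, both in spikes per second.
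4. Subtract the spontaneous rate from the clip rate to obtain the evoked rate. Report spontaneous rates too, so that readers can see any baseline shift.
5. For each neuron, subtract the evoked rate before dosing from the evoked rate after dosing.
6. Average these changes within each mouse. Treatment was assigned to animals, and neurons from one animal are not independent replicates.
7. Compare the mouse averages between compound and vehicle with a two-sided Welch's t-test. The vehicle group accounts for elapsed time and repeated pinching.
8. Report the difference with its 95% confidence interval, and show every mouse alongside the average firing time course for each group.

A greater decline with compound than with vehicle will be read as suppression of pinch-evoked firing in the sampled neurons. The conclusion will apply to spinal responses under anesthesia.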